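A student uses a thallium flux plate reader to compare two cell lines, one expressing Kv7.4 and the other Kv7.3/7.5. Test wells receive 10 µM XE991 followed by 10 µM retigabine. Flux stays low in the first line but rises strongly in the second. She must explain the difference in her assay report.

What would a quick verdict of "off-target flux" get wrong? It assumes equal block. This dose spares about half of Kv7.5-containing current, which retigabine can push above baseline, while Kv7.4 stays mostly suppressed.

How can she predict rescue? She should multiply each line's unblocked fraction by retigabine's fold enhancement. A product approaching or exceeding one suggests that Kv7 suffices.

What should she verify? Because reports conflict, she should voltage-clamp both lines in vehicle, XE991 and both compounds. Another pathway becomes likely if the response persists under confirmed, nearly complete inhibition.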